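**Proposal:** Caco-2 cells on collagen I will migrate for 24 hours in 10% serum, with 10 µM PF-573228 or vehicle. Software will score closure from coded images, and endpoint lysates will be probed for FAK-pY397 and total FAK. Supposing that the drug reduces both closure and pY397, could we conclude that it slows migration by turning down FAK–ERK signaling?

**Review:** Scoring bias need not trouble us, given automated analysis of coded images.

The weakness is that the argument measures the two ends of a chain and infers the middle. An intermediate with several inputs and its own regulation need not follow either end, and can even move against them. ERK is your unmeasured intermediate, so you could attribute slow migration to the loss of a signal that has actually increased.

That is a real prospect in Caco-2 cells under these conditions. PF-573228 can push phospho-ERK above vehicle by one hour, and to nearly twice vehicle by 24, alongside exactly the results you suppose. Findings differ between laboratories and cell lines, and H1688 cells slow down with less phospho-ERK, so closure cannot reveal the direction.

As written, you could claim only that the drug inhibits FAK and slows closure. Please add a one-hour harvest, and probe both harvests for phosphorylated and total ERK as well as FAK. Compare phospho/total ratios with time-matched vehicle using two-sided tests. If ERK rises while pY397 falls, report both, and drop the claim that ERK suppression explains the slowing.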